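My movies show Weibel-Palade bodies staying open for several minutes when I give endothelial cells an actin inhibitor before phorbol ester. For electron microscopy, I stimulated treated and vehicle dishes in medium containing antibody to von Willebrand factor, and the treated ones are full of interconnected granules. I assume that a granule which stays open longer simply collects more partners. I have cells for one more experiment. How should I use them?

Repeat both conditions with and without antibody during stimulation, identifying fused granules by immunogold after fixation, without permeabilisation. Compare the fraction touching another granule, and judge the inhibitor from the antibody-free dishes.

Your movies cannot establish the explanation, because actin disruption alone can hold granules open for minutes without making them fuse together more often. The big rise comes when antibody also traps their cargo, which probably stalls clathrin-mediated retrieval. Your vehicle dishes may look normal despite this, since antibody does little until something else slows release.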